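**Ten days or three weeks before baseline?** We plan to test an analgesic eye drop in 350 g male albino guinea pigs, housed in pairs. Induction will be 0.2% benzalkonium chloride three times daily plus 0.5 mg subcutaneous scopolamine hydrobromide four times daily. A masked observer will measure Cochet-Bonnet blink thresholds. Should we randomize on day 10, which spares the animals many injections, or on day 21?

**Best answer:** You are choosing when to measure a reflex in tissue that you are also injuring. Fresh damage can suppress a response that later becomes exaggerated, so a shorter induction needn't give a milder version of the same condition.

Here the reflex is the blink. Around day 10, these corneas are swollen, sometimes ulcerated and nearly numb, probably from acute injury. You would be randomizing animals with the opposite of the phenotype you want, and the change of phase would be tangled up with your drug's effect.

Choose day 21. By then, on unchanged dosing, the numbness has given way to hypersensitivity. Expect blinking at filament lengths near 50 mm, against 25–30 mm in controls, where longer means more sensitive. Measure before induction, include saline controls, and arrange veterinary monitoring and humane endpoints for the ulcers. Randomize once edema and ulcers have largely resolved, dry eye persists and sensitivity exceeds that of controls. Then treat from day 22 through day 35, giving both inducing agents throughout.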